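A microscopist who sees bright dots in a nematode neuron naturally assumes that the tagged protein gathers there. Yet the fluorescent tag mNeonGreen forms dots with no partner attached, probably by aggregating, so an evenly spread protein can appear to occupy organelles.

A yeast geneticist likewise expects a degradation tag to be idle until triggered. On an already weakened kinase that alone supplies an essential activity, it kills the cells without any trigger, probably by removing the little function to spare. In both cases, something added for convenience helps to determine the result.

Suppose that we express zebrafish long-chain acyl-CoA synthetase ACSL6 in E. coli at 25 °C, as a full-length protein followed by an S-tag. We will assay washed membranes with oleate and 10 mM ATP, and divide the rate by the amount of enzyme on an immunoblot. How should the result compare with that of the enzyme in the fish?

Here too, a fusion represents the natural protein, and added residues can create contacts or obstruct necessary ones. The S-tag corresponds to the degradation tag, and turnover to the kinase's function, although nothing as obvious as cell death would announce a loss. We should suspect an underestimate, even if the rates are linear and saturable.

The vulnerable position has to be learned from related enzymes. A short C-terminal tag can leave human ACSL6 about tenfold less active per enzyme than an N-terminal one, probably by hindering closure of the catalytic site. Laboratories report mixed results, and the fish enzyme needs its own test.

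Moving a tag that clumps by itself may achieve nothing, but here position is the suspect. Put hexahistidine and a short linker at the N-terminus, and stop translation after the last native residue. Express this, the S-tagged form and untagged enzyme separately, and quantify them with one antibody against ACSL6 itself. Compare Vmax and Km, and use the untagged values if they disagree.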